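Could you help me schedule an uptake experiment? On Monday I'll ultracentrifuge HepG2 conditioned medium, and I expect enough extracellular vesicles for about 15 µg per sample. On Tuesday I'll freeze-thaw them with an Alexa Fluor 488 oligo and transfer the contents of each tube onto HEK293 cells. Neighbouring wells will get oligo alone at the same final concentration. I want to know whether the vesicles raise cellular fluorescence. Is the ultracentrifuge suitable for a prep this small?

Yes, use it as you intend. Ultracentrifugation causes trouble for small HepG2 preps when it follows loading, because it then removes nearly all the oligo signal on capture beads. Your spin is on Monday, before the vesicles meet the oligo. It cannot strip off cargo that hasn't been added, and you will measure out your dose from the vesicles actually recovered.

On Monday, isolate the vesicles by your usual procedure, resuspend them and measure the protein. Set aside 15 µg per sample, and seed your cells.

On Tuesday, mix each portion with the oligo and run three freeze-thaw cycles. Transfer the contents to the cells, and prepare the oligo-only wells at the matching final concentration, as you proposed. Keep a few untreated wells for setting up the cytometer.

After 4 or 8 hours, wash and fix all the cells, and measure them with the same settings. Report the fluorescence of the vesicle wells relative to the oligo-only wells. Go ahead and book the ultracentrifuge for Monday.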